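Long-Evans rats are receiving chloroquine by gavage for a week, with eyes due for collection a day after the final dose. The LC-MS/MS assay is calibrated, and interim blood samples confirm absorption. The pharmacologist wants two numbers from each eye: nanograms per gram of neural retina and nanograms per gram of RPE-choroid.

Chloroquine accumulates on melanin, which fresh dissection drags onto the retina. If RPE-choroid is R times richer in drug and forms fraction f of the sample, mass balance gives measured/true = 1 + f(R − 1). Supposing R = 200 and f = 0.02, the reading is fivefold too high.

Only f is controllable. To shrink it, tap the ocular fluids in situ, enucleate, and firm the eye in 10% formalin for 90 minutes before parting the layers. Drug retention is sparsely documented, so verify it against the opposite, unfixed eye, using pooled posterior layers from both.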